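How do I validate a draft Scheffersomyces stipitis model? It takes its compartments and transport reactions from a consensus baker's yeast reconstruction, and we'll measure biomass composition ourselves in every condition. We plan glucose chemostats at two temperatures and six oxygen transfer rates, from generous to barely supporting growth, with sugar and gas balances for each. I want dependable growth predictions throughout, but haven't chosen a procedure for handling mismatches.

Best answer: A borrowed biomass equation is what most people would query, but your own composition measurements cover that.

You are also borrowing connections between compartments, and then optimizing under severe restriction. Individually plausible steps can join into a cycle that achieves something the organism cannot. The solver will use that cycle whenever it pays, often only once the honest route is capped.

Your low transfer rates cap respiration, so any such cycle would make the yeast seem to need less aeration than it does. Yeast 7 is a known example. Even with glucose and oxygen uptake constrained, it overpredicts growth at high glucose-to-oxygen ratios through its unsupported mitochondrial aspartate transporter, r_1117, whose bounds should be (0, 0). Whether your draft behaves likewise has to be checked.

Start by imposing both measured uptakes and graphing predicted minus observed growth against their ratio. Find out whether you imported that transporter, going by its equation because identifiers change. If so, disable it in every condition, keep the true aspartate-glutamate exchanger, and redraw the graph. An inherited fault should show as an excess at high ratios that shrinks with the block.

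Where overprediction lingers in that region, take the worst chemostat, pin growth at its optimum and minimize the sum of absolute fluxes. Cycles that survive are probably supporting growth. Read what each protein involved is documented to do, remove unsupported reactions one by one, and repeat all conditions after each. Leave ATP maintenance alone until that is finished.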